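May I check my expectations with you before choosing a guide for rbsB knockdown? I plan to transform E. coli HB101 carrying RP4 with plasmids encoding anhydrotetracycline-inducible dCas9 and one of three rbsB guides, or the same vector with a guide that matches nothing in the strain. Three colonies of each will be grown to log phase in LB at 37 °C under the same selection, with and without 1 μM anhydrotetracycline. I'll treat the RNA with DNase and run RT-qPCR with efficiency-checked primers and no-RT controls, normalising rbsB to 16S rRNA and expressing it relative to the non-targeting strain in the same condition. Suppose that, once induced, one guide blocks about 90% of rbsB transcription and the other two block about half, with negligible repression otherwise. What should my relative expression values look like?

Let's see what else each step could do to our ratio. Transformation stress is long gone once colonies have been regrown. Plasmid burden and selection could shift rbsB expression, but our reference carries the same plasmids under the same antibiotics. Only a guide-specific burden would remain, and it is unlikely to rival twofold or tenfold repression.

Anhydrotetracycline also induces RP4's tetracycline pump, and it, its solvent and dCas9 could slightly affect growth and 16S content. Comparing induced with induced cultures at matched density largely cancels that, along with any effect of LB on the ribose operon. DNase and no-RT controls cover residual DNA.

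At the PCR step, dCas9 can leave RNA upstream of its binding site, so an upstream amplicon could understate knockdown. Placing ours downstream of all three sites avoids this, and diluting the cDNA for 16S keeps that abundant reference in range.

With the non-targeting strain set to 1 in each condition, we expect about 1 for all uninduced guides. After induction, we expect about 0.1 for the strong guide and 0.5 for the other two, corresponding to normalised delays of roughly 3.3 cycles and one cycle. We would choose the guide giving 0.1.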